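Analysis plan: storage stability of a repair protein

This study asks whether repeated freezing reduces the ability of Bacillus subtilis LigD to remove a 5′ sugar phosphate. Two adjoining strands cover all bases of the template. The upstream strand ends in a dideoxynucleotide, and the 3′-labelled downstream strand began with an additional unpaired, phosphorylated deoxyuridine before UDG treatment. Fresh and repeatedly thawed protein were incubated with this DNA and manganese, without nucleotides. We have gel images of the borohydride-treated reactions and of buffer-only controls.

We will compare the storage conditions directly. A nucleotide-free reaction would be misleading if LigD faced an unfilled position beside the deoxyribose phosphate (dRP), as it does after UDG and APE1 digestion. Even fresh protein could then appear inactive. In our construct the strands adjoin and leave no template base exposed, so no insertion is needed. The dideoxy end prevents sealing while still allowing release.

The outcome will be the summed intensity of the 5′-phosphate and adenylated bands, divided by that sum plus the surviving dRP band. Adenylated DNA counts as product because the ligase may have retained AMP through purification and can transfer it after dRP removal. We expect no ligated band. Buffer-only controls from the same gel will provide corrections for spontaneous decay and unprocessed DNA.

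Each corrected value will be expressed relative to fresh protein and plotted against the number of thaws, with variation between replicates shown. Provided the reactions have not approached completion, the comparison can reveal lost activity, and we will interpret a consistent decline as damage from freezing and thawing.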